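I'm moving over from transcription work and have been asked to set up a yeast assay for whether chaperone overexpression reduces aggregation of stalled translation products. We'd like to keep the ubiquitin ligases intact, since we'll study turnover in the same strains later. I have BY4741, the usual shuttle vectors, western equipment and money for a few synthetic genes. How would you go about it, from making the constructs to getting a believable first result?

Use a lysine-free reporter, since Ltn1 marks ordinary stalled chains for degradation before they aggregate. I'd order HA-tagged Protein A ZZ with all lysines changed to arginine (yeast-preferred codons, lysine-free junctions), followed by a hammerhead ribozyme and in-frame GFP. Ribosomes stall at the cleaved end. Keep this combination, since lysine-free GFP stalled at rare arginine codons accumulates poorly and can miss aggregation. Express versions with and without lysines from TDH3 on 2 micron plasmids, each with a partner carrying a stop before the ribozyme. Check first that those partners express similarly.

Harvest at OD 0.6, clear lysates gently at 800 g, and blot with the stacking gel attached. Look for aggregates well above the short smear of CAT-tailed chains. Ordinary stalled GFP in an ltn1 deletion is your positive control, and both smears should vanish in an rqc2 deletion. If wild type shows no aggregates, try overexpressing RQC2.

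Once aggregates are reproducible, compare Sis1 overexpression with empty vector in three independent transformants, measuring aggregates against total reporter so that lower expression doesn't masquerade as rescue.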